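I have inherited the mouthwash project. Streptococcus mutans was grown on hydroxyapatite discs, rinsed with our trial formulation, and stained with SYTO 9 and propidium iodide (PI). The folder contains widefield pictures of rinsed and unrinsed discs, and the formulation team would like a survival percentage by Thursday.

My worry is the greens. A cell apparently emptied of nucleic acids gives PI no target, yet keeps an edge of SYTO 9 that PI cannot replace. In these pictures it would look alive. I'll write "at most" beside green survival and "at least" beside red damage, provided there is little PI staining outside cells. The rim evidence is mainly from Staphylococcus aureus, and other labs' findings are mixed, so I need to look myself. I'll book structured illumination imaging and move any hollow green rings into the damaged column.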